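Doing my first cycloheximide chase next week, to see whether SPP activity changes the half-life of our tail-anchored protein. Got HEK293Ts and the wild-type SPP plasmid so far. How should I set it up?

I would compare your protein's decay with empty vector, wild-type SPP and catalytically inactive SPP (D265A in human). If you can't get the mutant by next week, use wild-type SPP with and without an inhibitor such as (Z-LL)2-ketone. HEK293Ts have endogenous SPP, so inhibitor-treated empty vector cells are worth including too.

- Seed about 200,000 cells per well in poly-lysine-coated 12-well plates, with one well per time point.

- Transfect the next day using one master mix per condition. Start with 100 to 200 ng of substrate plasmid and 400 ng of SPP or vector per well. Use endogenous substrate if you can detect it. Otherwise, tag the N terminus, because a C-terminal tag can disrupt tail-anchor insertion.

- About 24 hours later, add cycloheximide to 100 µg/mL from a 100 mg/mL DMSO stock. For inhibitor wells, add 10 to 50 µM (Z-LL)2-ketone an hour or two beforehand and keep it present, matching DMSO throughout.

- Collect at 0, 1, 2, 4 and 8 hours. Include an extra 8-hour well with 10 µM MG132, which tests proteasome dependence and may reveal a cleavage product.

- Wash in cold PBS and lyse in equal volumes of RIPA with protease inhibitors. Warm in sample buffer at 37°C for 20 minutes, since SPP aggregates when boiled.

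- Load equal volumes and blot for your protein and SPP, using a total protein stain for normalization.

Quantify unsaturated bands relative to each condition's own time zero, then fit an exponential decay for each of three independent experiments. Faster loss with wild-type SPP that the inhibitor prevents is the result you're looking for. The mutant may stabilize the protein beyond empty vector by trapping it.

Treat the first run as a pilot. If most protein is gone within an hour, sample every 15 minutes. If little disappears by eight hours, switch to a pulse-chase or Tet-off system, since longer cycloheximide treatment becomes toxic.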